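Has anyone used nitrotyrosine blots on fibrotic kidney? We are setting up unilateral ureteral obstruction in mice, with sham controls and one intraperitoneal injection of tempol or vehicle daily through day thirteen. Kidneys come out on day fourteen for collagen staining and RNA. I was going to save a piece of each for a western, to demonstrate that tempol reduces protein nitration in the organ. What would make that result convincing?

Take the kidneys for your blot about 30 minutes after a dose. Since a fresh injection might alter your RNA results, I would use a separate cohort, collected after its day-thirteen injection. Treat vehicle animals identically, offset the injections so that nobody waits longer for dissection, and drop the tissue straight into liquid nitrogen.

Saving a piece on day fourteen assumes that two weeks of protection leave a lasting deficit in nitrated protein. That assumption fails in imiquimod-inflamed skin, where the signal dips shortly after tempol and is back to diseased levels at 24 hours, even though daily dosing reduces inflammation. You could likewise get healthier kidneys and an unchanged western.

The skin evidence is thin, and kidney may behave differently, so run a small pilot with a half-hour point, an intermediate point and a pre-dose point. Quantify entire lanes against a loading control, verify that obstruction raises the signal over sham, and compare tempol with time-matched vehicle. If only the early samples differ, describe the suppression as transient and give the interval.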